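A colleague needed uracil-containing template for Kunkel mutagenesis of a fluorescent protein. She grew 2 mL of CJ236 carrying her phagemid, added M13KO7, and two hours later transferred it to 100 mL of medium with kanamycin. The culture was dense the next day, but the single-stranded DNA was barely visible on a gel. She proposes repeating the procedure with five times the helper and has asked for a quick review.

The transfer deserves testing before the helper dose does. Once almost every cell is infected, additional phage cannot recruit more producers. In DH12S, that initial population determines the ssDNA harvest, and expanding it can give a dense culture with no detectable product. Whether CJ236 behaves this way is uncertain, since findings vary among labs and many protocols dilute successfully.

She should infect small cultures at OD600 0.1 and 0.6 with a fixed multiplicity of 3, calculating pfu as 3 × OD600 × 8 × 10⁸ × volume in mL. At two hours, she should split each into an undiluted portion and a fiftyfold dilution, then add kanamycin. The next morning, she should collect particles from 1 mL of each, digest them with proteinase K in TE with 0.1% SDS, and run them side by side on 0.7% agarose.

If the dense, undiluted infection wins, she should grow all 100 mL to 0.6 before adding helper. If every lane is weak, she should check the helper titer and the host's F′ episome.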